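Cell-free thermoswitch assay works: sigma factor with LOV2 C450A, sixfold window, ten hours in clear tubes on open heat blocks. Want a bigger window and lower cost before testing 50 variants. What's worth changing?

I'd first shield the tubes from light, then shrink the reactions and titrate the sigma template. C450A still binds flavin and can respond to long illumination through photoreduction, so ten hours of room light could be narrowing your window. Compare foil-wrapped and clear tubes at both temperatures. If they match, you can forget about it.

Move to a thermocycler with a heated lid, which keeps samples dark and stops condensation from concentrating the warm reactions. Run a gradient from about 22 to 40 °C alongside insert-free sigma, and choose the temperature pair with the best normalized ratio, since the extract itself is temperature sensitive.

For the window, reducing off-state leak usually pays most. Try 0.05 to 2 nM sigma template against 5 to 10 nM reporter, because excess sigma can saturate the promoter even when mostly inactive. Include a reporter-only reaction, and if that accounts for most of the background, change to a more selective promoter. Take a time course too, as the ratio may peak at three to six hours. It's also worth testing 1 to 10 µM FMN, particularly in a purified system, where the domain may lack its cofactor.

For cost, use 5 µL reactions from one master mix and express variants from PCR products to skip cloning. Linear DNA needs GamS or Chi decoys in ordinary E. coli lysate, and its own titration. If you're using a purified system, lysate is much cheaper, though making your own only pays if more screens will follow.

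Fifty variants at two temperatures in duplicate comes to about 1.3 mL with controls and pipetting excess, so reserve a single batch. Put the parent in every run, rank by both fold change and on-state signal so nearly dead variants don't win, and retest the best five across the full gradient.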